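How much of an optical reading belongs to the thing you meant to measure? Microbiologists estimate dipicolinic acid by boiling spores and reading the liquid's ultraviolet absorbance. Other, unidentified substances absorb alongside it, so mutants nearly devoid of the acid can seem normal. Unboiled controls and a more specific assay expose the difference.

Materials scientists follow crosslinking in gels of silk and tissue matrix by a rise in fluorescence. But the matrix glows too, and the crosslinking reagents dim it, possibly through oxidation. Progress is understated, as matrix-only wells reveal. Both instruments lump the target together with its surroundings.

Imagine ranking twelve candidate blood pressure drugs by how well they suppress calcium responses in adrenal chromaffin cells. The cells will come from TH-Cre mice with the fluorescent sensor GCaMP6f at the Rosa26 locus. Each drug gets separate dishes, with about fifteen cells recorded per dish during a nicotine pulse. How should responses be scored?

This compares light from different living samples, each with a glow of its own, and that glow matters most where the target is scarce. The sensor is the target here, while the cell's natural fluorescence resembles the spores' unidentified material. It need not fade, as the matrix's does, to mislead. Left in the baseline, it probably shrinks fold changes, so a dish rich in faint cells could flatter a useless drug.

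The customary score, fluorescence divided by its resting value (F/F0), does not reliably cancel sensor levels in very dim cells. TH-Cre produces patchy expression even from Rosa26, and barely fluorescent cells score about sevenfold lower while rising and recovering normally. Record resting brightness before treatment at fixed settings, compare drug with vehicle within brightness groups, and check response timing. Better still, consider Sox10-Cre for more uniform labelling, and inspect cultures from several animals before starting the screen.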